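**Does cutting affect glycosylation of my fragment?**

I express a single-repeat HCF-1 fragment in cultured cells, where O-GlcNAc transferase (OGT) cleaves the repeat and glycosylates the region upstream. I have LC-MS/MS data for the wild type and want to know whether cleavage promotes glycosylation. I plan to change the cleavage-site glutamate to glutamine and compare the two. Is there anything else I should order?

**Best answer**

Order a docking mutant and a repeat deletion. That glutamate weakens binding to OGT loaded with UDP-GlcNAc, so even glutamine creates a tighter, uncleavable site. Upstream glycosylation falls, probably because OGT is trapped there, and you would wrongly credit cleavage.

For your main construct, change repeat threonines 17, 19, 21 and 22 to alanine, keeping glutamate 10. The upstream region still recruits OGT independently. Delete the whole repeat for confirmation, and keep the glutamine mutant only to examine trapping.

Verify that cleavage is lost, and compare binding with UDP-GlcNAc present. Then analyze the mutants, the wild-type precursor and its product separately. For the same upstream peptide, divide each glycoform's signal by the total for all forms, including the unmodified one.

If the docking mutant, deletion, precursor and product agree, cleavage matters little. A drop confined to the glutamine mutant is an artifact. A change shared by the two new constructs could reflect lost cleavage or lost recruitment.

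The artifact's size is poorly established, so judge it against your own replicates.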